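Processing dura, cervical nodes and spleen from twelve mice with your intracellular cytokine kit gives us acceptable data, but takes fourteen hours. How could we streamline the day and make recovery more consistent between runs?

I would split the work over two days, stopping after fixation, which should take three to four hours off the first day.

1. Prepare labels, plates and media the day before, and use master mixes for staining.
2. Have one person dissect while another processes, in batches of four mice balanced across groups. Hold tissues in cold medium with serum.
3. Mash nodes and spleens, but leave duras intact, since their cells may survive stimulation better that way.
4. Plate each whole dura and about one million node or spleen cells per well. Stimulate together for three to four hours, checking any shortened time against your current one.
5. Digest the duras with transport inhibitor present, keeping the enzyme lot and time fixed, typically 20 to 30 minutes at 37°C, then filter and wash.
6. Stain for viability and surface markers, fix for the recommended time, wash, and store in staining buffer at 4°C in the dark.
7. Permeabilize, stain cytokines and acquire the next morning, using a plate loader if available.

For steadier recovery, stain in one plate, spin at about 800 g after fixation, and leave a little liquid over dura pellets. Counting beads and an aliquot from one frozen splenocyte batch in each run will help distinguish cell loss from staining drift.

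Test the overnight pause on a split sample first, particularly with tandem dyes. If you currently digest before stimulating, compare live T cell counts and cytokine signal with both orders on a few duras. If you work alone, two balanced cohorts of six will keep tissue waiting times shorter.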